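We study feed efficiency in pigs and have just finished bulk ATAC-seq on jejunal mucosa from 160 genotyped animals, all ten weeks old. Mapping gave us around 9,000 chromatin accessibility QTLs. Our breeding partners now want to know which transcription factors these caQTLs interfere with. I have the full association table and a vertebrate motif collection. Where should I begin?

Most people would begin by comparing every caQTL with control SNPs from every peak. Do run that, but expect it to favor factors active throughout the mucosa. Your samples mix crypt cells, enterocytes, goblet cells and immune cells. A goblet cell factor governs few peaks, so its signal drowns among other cells' caQTLs and nonfunctional matches. Matching on allele frequency or GC content leaves that dilution intact.

First, find single-cell ATAC data from pig jejunum of comparable age. Another herd is fine, since you are only borrowing regions.

Next, fit a topic model, which handles the gradual differentiation from crypt to villus. Threshold each topic's region probabilities, verify that the retained regions are open in the right cells, remove batch topics and give broadly accessible regions their own sets.

Then comes the decisive step. **For each set, keep only the caQTLs and the tested, non-associated SNPs that fall inside it.** If you narrow only the caQTLs, motifs that are simply common in goblet cell enhancers will look genetically important.

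For each motif, calculate delta as the more accessible allele's score minus the less accessible allele's. Count |delta| above 2 as altered, repeating with adjacent cutoffs. Compare altered and unaltered counts between caQTLs and controls by Fisher's exact test, correct across every motif and set together, and cluster redundant motifs. Avoid strict count filters, as a few dozen caQTLs may carry a hit. Add up delta across each set's caQTLs, reading positive totals as opening and negative ones as closing.

Finally, check that regions with caQTLs altering each hit are preferentially open where a candidate factor is expressed. Naming the protein takes binding or perturbation data, and caQTLs missed in bulk stay missed. Support for this strategy is still narrow, so compare it with a covariate-matched pooled run before promising your partners more factors.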